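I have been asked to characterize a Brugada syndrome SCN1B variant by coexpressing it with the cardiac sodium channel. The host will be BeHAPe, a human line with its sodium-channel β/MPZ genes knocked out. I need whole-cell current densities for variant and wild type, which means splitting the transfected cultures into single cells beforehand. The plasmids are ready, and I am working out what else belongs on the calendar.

I should make conditioned medium before transfecting anything. Ordinary resuspension in fresh medium leaves these cells blebbed and unfit to patch, while in conditioned medium they stay smooth. I will grow the line to confluence in IMDM with 10% fetal calf serum, wait another week, filter the medium at 0.22 µm and store it at 4 °C. Both groups will be washed, resuspended and replated in it, with gentle handling. Recording will still go slowly, so I am putting the conditioning dish first on the calendar and allowing extra rig days.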